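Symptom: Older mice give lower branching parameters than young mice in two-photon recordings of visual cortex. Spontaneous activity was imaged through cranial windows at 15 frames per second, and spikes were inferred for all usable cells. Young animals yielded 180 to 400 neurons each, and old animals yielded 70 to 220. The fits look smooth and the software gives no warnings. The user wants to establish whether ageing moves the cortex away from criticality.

Possible cause: The older mice have fewer recorded neurons. Multistep regression tolerates spikes missed at random, but imaging follows the same few cells throughout and sums their spikes into slow frames. That combination biases m downward, severely below roughly 100 neurons, and can imitate an effect of age.

Remedy: Measure the dependence on count, then compare all mice at one large count.

1. Sum spikes across cells to form A(t). Regress A(t+k) on A(t) and fit the slopes to r_k = b·m^k. Keep one lag range covering several times τ = −Δt/ln(m), where Δt is the frame interval.

2. Screen for nonstationarity with two further fits, a straight line and an exponential plus offset. Discard a recording if the line beats the plain exponential, the offset more than halves the squared residual, or the two τ estimates differ by more than twice the smaller. Keep a clearly decaying curve even if its mean slope is not significantly positive.

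3. For every mouse, refit many random subsets at several sizes and plot m against size. Flat curves throughout mean that matching is unnecessary.

4. With ages hidden, select a count where the curves level off, provisionally at least 125. Exclude mice below it and report the exclusions for each age. Do not cut everyone to 70, because the bias also varies with the true m and need not cancel.

5. Average repeated draws at the selected count. Each mouse's average is a probable lower bound, particularly if its curve is still climbing.

6. If any session used another frame rate, compare τ or convert with m_ref = m^(Δt_ref/Δt).

7. Repeat at other counts, including one that readmits the excluded mice. Verify that shuffling time brings r_k to about zero.

The suggested thresholds rest on one model, and matching is an untested precaution, so rely on your own curves. Distrust an age effect that disappears at matched counts.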